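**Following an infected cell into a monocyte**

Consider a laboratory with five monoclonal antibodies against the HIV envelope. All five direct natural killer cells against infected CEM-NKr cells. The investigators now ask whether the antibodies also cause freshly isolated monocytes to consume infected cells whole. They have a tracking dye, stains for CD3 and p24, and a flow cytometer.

The choice of target matters most, and primary CD4+ T cells are the default. Although CEM-NKr is convenient, a cell that can be killed by contact cannot necessarily be engulfed. The line is larger than a monocyte and may yield no detectable uptake with active antibodies, whereas the smaller primary cells are ingested. Size is a probable explanation only, and the literature is inconsistent. Verify any negative from a line against primary targets.

Activate negatively selected CD4+ cells for 48 hours with phytohemagglutinin, and assay them on the third or fourth day after infection. Infection of 10–40% of viable cells is ample. Expose 30,000 cells to antibody, initially at 0.05–1 µg/mL, for 30 minutes at 37°C, then culture them with 90,000 labeled monocytes for three hours. After washing, stain surface CD3, fix, permeabilize and stain p24.

An antibody-free sample sets the p24 threshold. Specific phagocytosis is the percentage of monocytes above it with test antibody, less the percentage with an irrelevant isotype match. Surface CD3 on these monocytes points to adhering targets.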